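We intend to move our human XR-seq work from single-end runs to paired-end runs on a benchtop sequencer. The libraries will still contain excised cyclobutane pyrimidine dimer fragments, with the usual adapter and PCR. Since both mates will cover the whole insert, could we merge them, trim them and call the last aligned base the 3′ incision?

Filter the merged alignments first. In human dimer libraries, short reads stop just ahead of a genomic match to the adapter's first three bases far more often than chance. This probably reflects mispriming followed by trimming, which reading the same molecule twice would not undo.

Retrieve the three reference bases past each fragment's 3′ end, on the excised strand, and discard fragments of every length where they match the 3′ adapter's start. Exclude matching background sites too. The cleanup is considerable, though incomplete. Call your incisions from the retained fragments.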